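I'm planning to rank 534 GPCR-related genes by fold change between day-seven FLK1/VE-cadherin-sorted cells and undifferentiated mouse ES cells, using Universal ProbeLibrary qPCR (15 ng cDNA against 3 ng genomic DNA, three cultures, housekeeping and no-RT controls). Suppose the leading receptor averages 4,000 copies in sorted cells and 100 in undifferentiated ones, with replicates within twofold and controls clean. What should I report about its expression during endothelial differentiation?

The first thing I'd check is whether 100 copies makes a trustworthy denominator. Your 3 ng of mouse genomic DNA supplies roughly 1,000 copies of a single-copy target, so both measurements lie within about tenfold of the standard. Sampling noise at 100 copies is roughly 10%, and 4,000 is far from saturating the reaction. Assays that amplify the genomic standard would also detect contaminating DNA, but your clean no-RT controls address that.

Could picking the best of 534 genes manufacture the result? Fortyfold is about 5.3 cycles, while your replicates agree within one. Selecting the winner may inflate its estimate or swap close rankings, but it won't plausibly create that gap. Even an amplification efficiency of 80%, mistaken for 100%, would leave a difference above twentyfold.

Report that this receptor's mRNA is approximately 40-fold higher in day-seven FLK1/VE-cadherin-sorted cells than in undifferentiated ES cells, the largest increase in your panel. Give the copy numbers per 15 ng cDNA, the spread across the three cultures and the housekeeping results. It is fair to describe the transcript as upregulated during endothelial differentiation, with protein abundance, lineage specificity and function left as follow-up questions.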